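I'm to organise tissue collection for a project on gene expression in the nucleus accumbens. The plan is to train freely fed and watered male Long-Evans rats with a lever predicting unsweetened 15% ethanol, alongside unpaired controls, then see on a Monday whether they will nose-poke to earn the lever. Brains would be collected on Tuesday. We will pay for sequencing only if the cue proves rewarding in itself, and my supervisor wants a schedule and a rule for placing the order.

The order depends on the behavioural verdict, and Tuesday's collection would make that verdict irreversible. In these rats, a first test can miss conditioned reinforcement. Preference for the active aperture turns up only on some later days, and only in sign-trackers. I could end up shelving good tissue, so I need tests from Monday through Thursday.

I'll mark the sign-trackers beforehand from their lever engagement in training. Then I'll put the lever where the fluid port was and mount an aperture on either side. Both groups will run without ethanol. Active pokes one to three each earn 2.5 seconds of lever, later ones pay on variable-ratio 2, and inactive pokes earn nothing. Each rat gets 30 minutes from its first active poke, or comes out at 60 if it never makes one.

Could a short Sunday exposure to the apertures save the original schedule? It wouldn't ensure a Monday effect. Exploration might hide the preference, but so might ordinary noise around a weak effect.

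I can't substitute lever activations either. Paired rats exceed controls on those from the outset, but attraction to the lever doesn't prove that it reinforces poking.

My score will be active minus inactive pokes, compared between groups. I'll specify the daily, combined and sign-tracker comparisons now and correct for multiplicity. Falling totals are expected, and a significant Wednesday followed by a nonsignificant Thursday wouldn't show that the effect had faded. Even the combined test could fall short.

Labs get differing results with this assay, so I'll check our own time course in the first cohort, graphing daily group scores with confidence intervals and a separate panel for sign-trackers.

I'll move collection to Friday, freeze everything, and order sequencing if the corrected comparisons show a greater preference in paired rats.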